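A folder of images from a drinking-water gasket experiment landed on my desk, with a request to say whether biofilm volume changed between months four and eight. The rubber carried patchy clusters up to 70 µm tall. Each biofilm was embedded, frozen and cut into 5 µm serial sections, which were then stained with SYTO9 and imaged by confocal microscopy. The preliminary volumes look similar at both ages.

Similar volumes can conceal growth when clusters are stained whole and dye fails to reach their centres. These samples were sliced before staining, so the centres met the dye directly, and that concern does not apply. I will measure them in the normal way, multiplying foreground voxels by voxel volume, summing across the serial sections, and dividing by the gasket area they represent. Then I will compare ages with gaskets as replicates. If the difference is near zero with a tight confidence interval, I will report that stained volume changed little.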